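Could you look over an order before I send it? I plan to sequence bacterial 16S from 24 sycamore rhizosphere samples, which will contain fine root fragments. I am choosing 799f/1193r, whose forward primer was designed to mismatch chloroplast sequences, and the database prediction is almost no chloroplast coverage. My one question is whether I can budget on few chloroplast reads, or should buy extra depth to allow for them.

You can budget on few chloroplast reads.

There are times when I would question a low coverage figure. If you wanted the proportion of a bacterial phylum that happened to match your primers imperfectly, the figure would not tell you whether its reads would run high or low. Bacteroidetes in forest soil, amplified with 967f/1391r at 53°C, exceed their qPCR share even though the prediction is unfavorable. For a question of that kind, I would ask for taxon-specific qPCR on the sequenced DNA.

Your gap is a deliberate one. The 799f primer was built to discriminate against chloroplast templates, and in sycamore rhizosphere DNA it removes nearly all their reads. The prediction and the behavior of the primer point the same way, so a chloroplast qPCR would not change your order.

Prepare the 24 libraries normally, with your usual blanks, and filter any remaining organelle sequences during routine processing. Set the depth by the bacterial diversity you want to capture, and order 799f/1193r with no extra allowance for chloroplasts.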